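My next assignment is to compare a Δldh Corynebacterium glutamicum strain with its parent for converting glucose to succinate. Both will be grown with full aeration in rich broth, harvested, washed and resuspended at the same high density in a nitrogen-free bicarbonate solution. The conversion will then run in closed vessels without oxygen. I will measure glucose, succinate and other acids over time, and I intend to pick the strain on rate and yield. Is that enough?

The deletion makes me think of a problem in growing cultures. When oxygen-limited C. glutamicum makes 3-amino-4-hydroxybenzoate in urea-free CGXII, a Δldh strain grows poorly despite being the better producer. There I would add urea to improve growth and check titre before rejecting anything.

Here, though, I make the biomass beforehand, with plenty of air and rich nutrients, and load equal amounts into each vessel. The cells are not meant to grow during conversion. There is no growth shortfall to rescue in that phase, and a urea comparison would answer nothing I have been asked.

I'll harvest both strains at a comparable growth stage and use independent cultures as replicates. Starting dry weight, glucose, bicarbonate, temperature and pH will match. Specific rate will be succinate formed divided by cell dry weight and elapsed time, over the linear part of the curve. Yield will be succinate formed divided by glucose consumed. Lactate and acetate will show where other carbon goes.

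The plan is enough. I'll run it as written and choose on conversion rate and yield.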